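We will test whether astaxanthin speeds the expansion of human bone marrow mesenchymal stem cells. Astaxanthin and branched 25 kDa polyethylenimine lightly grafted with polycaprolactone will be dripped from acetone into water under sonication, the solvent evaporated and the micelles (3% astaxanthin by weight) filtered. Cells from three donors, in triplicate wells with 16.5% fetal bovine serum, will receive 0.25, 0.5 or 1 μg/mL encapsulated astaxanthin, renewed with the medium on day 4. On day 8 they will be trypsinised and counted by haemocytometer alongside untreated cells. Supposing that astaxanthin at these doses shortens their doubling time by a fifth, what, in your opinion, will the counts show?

Let's first work out what we stand to gain. A doubling time shorter by a fifth gives 25% more doublings. If untreated cells manage roughly three or four doublings in eight days, astaxanthin alone would give about 1.7 to 2 times as many cells, provided the wells do not become confluent.

Now let's see what comes with it. At 3% loading, each microgram of astaxanthin brings about 32 μg of polymer, so our three doses deliver roughly 8, 16 and 32 μg/mL of carrier. With light grafting, much of that is branched 25 kDa polyethylenimine, a polycation that damages plasma membranes and mitochondria. As a rough guide, it becomes toxic to many cultured cells at 5 to 20 μg/mL within a day or so. We are exposing primary cells for eight days, with a fresh dose halfway through.

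Could the formulation or the serum rescue us? Grafting and bound serum proteins both soften the toxicity, perhaps appreciably at the lowest dose. However, the polycaprolactone sits in the micelle core, leaving most of the amines facing the cells. Protection would also need to be nearly complete, because an extra loss of only about 8% of the cells per day cancels a twofold gain.

We should therefore expect counts below the untreated wells, falling as the dose rises, with few surviving attached cells at 1 μg/mL astaxanthin. The lowest dose might come close to the control, but is unlikely to show the full benefit. Against untreated cells alone, this would wrongly suggest that astaxanthin inhibits growth. We should add empty micelles at each matching polymer concentration and check viability, and to see faster expansion we should switch to a gentler carrier, such as PEG-polycaprolactone.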